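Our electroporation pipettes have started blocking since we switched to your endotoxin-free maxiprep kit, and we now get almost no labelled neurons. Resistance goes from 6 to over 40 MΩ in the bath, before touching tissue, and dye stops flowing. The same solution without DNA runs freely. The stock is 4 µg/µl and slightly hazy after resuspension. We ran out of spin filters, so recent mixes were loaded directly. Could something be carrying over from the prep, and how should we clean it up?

Yes, the haze and blocking point to particles from the prep, most likely undissolved DNA or fine column or precipitate carryover, which your filters previously caught.

- Dilute the stock to about 1 µg/µl in endotoxin-free TE and let it dissolve overnight at 4 °C.
- Spin at 16,000 g or more for 20 minutes and keep the top two thirds. Remeasure the concentration, since a large drop suggests undissolved DNA.
- Dilute to 50 to 100 ng/µl in pipette solution, spin again just before loading, and resume 0.22 µm filtration when you can.

Resistance should now hold near 6 MΩ for ten minutes in the bath. If it doesn't, ethanol-precipitate the DNA, wash twice with 70% ethanol and redissolve without overdrying. If haze persists, send us the lot number so we can investigate.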